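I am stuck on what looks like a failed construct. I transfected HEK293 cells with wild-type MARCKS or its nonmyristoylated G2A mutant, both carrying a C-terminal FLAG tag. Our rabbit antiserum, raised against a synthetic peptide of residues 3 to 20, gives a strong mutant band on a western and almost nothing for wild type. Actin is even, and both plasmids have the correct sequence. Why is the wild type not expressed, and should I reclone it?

Hold off on recloning and probe the same lysates for FLAG. Your wild type may be abundant but invisible to this serum. Myristate on Gly2 can prevent recognition of a neighboring peptide epitope, even with a polyclonal serum on a denaturing blot, and even when Gly2 was outside the immunogen. Actin only tells you that you loaded similar amounts of lysate.

Load a dilution series of each lysate twice, and develop one set with anti-FLAG and the other with your serum. Using unsaturated bands, compare the serum-to-FLAG ratios of the two constructs.

If wild type has strong FLAG signal but a much lower ratio, the problem is detection, and you should measure expression by FLAG from now on. If its FLAG signal is also missing, investigate expression after all.

Before attributing a detection gap to myristate, confirm the modification by labeling cells with tritiated myristate and immunoprecipitating through the tag. The evidence for this effect is narrow and its mechanism is untested, so a missing band alone cannot establish it.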